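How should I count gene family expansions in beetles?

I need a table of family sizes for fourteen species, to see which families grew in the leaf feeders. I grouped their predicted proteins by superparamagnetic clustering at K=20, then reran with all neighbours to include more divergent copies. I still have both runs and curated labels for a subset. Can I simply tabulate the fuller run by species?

Check membership first, because misassigned proteins can mimic expansions. Raising K can damage established families while placing newcomers mostly correctly. How often this happens is uncertain, so use your labels to score proteins shared between runs, gained and lost separately.

If the shared proteins deteriorated, rebuild before counting. Start at K=2, freeze clusters that melt without subdividing, and replace each with its most central member. Cluster those with the unassigned proteins at 6, repeating at 20, 64 and all neighbours. Then count every original protein under its earliest assignment.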